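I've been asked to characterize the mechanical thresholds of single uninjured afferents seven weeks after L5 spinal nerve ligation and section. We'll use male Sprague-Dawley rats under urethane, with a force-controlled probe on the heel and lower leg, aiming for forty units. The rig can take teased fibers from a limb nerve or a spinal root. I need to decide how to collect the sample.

What will entitle me to call a unit uninjured? So far, only that it answers from beyond a cut. That criterion decays with time, because damaged axons extend again and can recover working endings. In the sciatic nerve, a regrown L5 fiber would lie among spared ones and might answer my probe too. I would then publish the properties of regenerated endings as changes in intact neurons.

Seven weeks is ample. In the rat, L5 can detour around its ligature, conduct from the sciatic nerve within two weeks and supply the paw in three to four. The detour is translucent when young, and finding the suture secure wouldn't exclude it. Nor can I sort units reliably by conduction velocity while their myelin is changing.

So I'll let anatomy identify them, and take my forty units from centrally cut L4 dorsal root filaments, which L5 afferents don't enter. At the end of each experiment, I'll divide most of the L5 root into 30–50 µm filaments and try both sciatic shocks and skin probing. Units responding there will be reported separately as regenerated.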